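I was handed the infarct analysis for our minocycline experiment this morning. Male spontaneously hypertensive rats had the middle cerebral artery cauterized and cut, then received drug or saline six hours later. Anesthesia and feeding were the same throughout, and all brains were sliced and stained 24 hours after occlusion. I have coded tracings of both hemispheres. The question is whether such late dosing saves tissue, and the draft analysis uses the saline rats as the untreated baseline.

A hasty adjustment for the six-hour delay would inflate the baseline and invent a benefit. In this strain, reopening the artery at six hours can give about 1.5 times the permanent infarct volume, even though reopening at two to four hours matches it. Labs disagree on that, so anyone restoring flow should check it against a permanent group.

Our arteries were cut, however, and only the injection came late. Saline rats are the right baseline. I will calculate indirect volumes as usual and report the difference between groups with its confidence interval.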